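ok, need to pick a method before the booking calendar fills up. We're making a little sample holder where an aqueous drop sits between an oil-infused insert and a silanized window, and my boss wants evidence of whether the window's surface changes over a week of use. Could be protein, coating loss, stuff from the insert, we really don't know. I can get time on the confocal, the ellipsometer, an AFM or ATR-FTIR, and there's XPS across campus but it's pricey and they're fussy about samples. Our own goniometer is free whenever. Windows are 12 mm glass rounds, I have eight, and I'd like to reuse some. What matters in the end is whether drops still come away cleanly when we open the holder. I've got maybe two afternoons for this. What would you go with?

I'd go with your goniometer, plus a simple opening test. The receding angle is sensitive to all three suspects and closely tracks whether drops come away cleanly.

On the first afternoon, measure advancing and receding water angles on all eight windows, three spots each. Then put four into service, two in buffer alone, and store two dry. Film the holder opening with your real solution on the service four, and recheck their angles straight away, since oil can cross the drop early and may pin its edge on the window rather than lubricate it. Repeat a week later, marking where the drop sat and measuring before any cleaning. A fall of more than about 5° beyond the controls is convincing.

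If they change, rinse one with a solvent for your oil and another with mild detergent, then water. Recovery suggests oil or protein respectively, while no recovery suggests coating damage or stubborn protein. Reuse those that return to baseline, and book AFM or XPS only if you then need the cause.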